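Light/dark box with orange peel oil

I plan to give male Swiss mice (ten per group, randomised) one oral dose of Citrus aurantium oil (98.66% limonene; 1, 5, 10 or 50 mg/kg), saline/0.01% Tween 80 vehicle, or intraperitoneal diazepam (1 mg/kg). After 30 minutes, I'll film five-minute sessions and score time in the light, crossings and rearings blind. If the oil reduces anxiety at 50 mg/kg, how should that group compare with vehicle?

The light/dark box sets a mouse's urge to explore against its aversion to bright, open spaces. A vehicle-treated mouse usually spends more of the session in the dark compartment, making brief trips into the light. An anxiolytic weakens that aversion, so the animal stays out longer and often moves between compartments more readily. Time in the light is the most direct measure of this, while crossings and rearings also depend heavily on general activity. Limonene is a small, lipophilic molecule that is absorbed from the gut, so 30 minutes is a reasonable interval for seeing an acute effect.

Could a change in movement distort the comparison? A heavily sedated mouse might sit wherever it was placed, giving a misleading time in the light. That would require substantial motor impairment, however, and 50 mg/kg is a modest oral dose of limonene, for which sedation is mainly a concern at considerably higher doses. It would also show up as a marked fall in the crossings and rearings you are already scoring, so it gives no reason to change the prediction.

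If the oil reduces anxiety at 50 mg/kg, that group should spend more time in the light compartment than the vehicle group, and correspondingly less in the dark. Crossings should be similar or higher, and rearings should be maintained or somewhat increased, particularly on the lit side. Neither has to rise significantly for the result to be consistent with reduced anxiety.

Diazepam should shift time in the light in the same direction, confirming that the assay can detect an anxiolytic, although the oil need not match the size of its effect. Compare the oil doses with vehicle using a procedure that allows for multiple comparisons, such as Dunnett's test, with longer time in the light as your primary outcome.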